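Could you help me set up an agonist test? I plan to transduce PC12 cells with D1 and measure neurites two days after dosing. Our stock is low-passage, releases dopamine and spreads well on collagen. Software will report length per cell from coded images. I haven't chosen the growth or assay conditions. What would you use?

People usually fret about subjective scoring, but automated analysis of coded images handles that. I'd attend to the fact that your culture produces the kind of signal you mean to test. A pathway that is already being driven shows only part of its response to a further push. In mice, gut microbes raise the immune messenger IL-18, probably concealing a mutation that also raises it.

Your background comes from within. With D1 installed, these cells grow neurites unbidden, probably using their own dopamine, and they still do after selection. A useful agonist could look inactive.

Use 10 µM haloperidol to block the receptor from transduction onward, including at plating. Next day, rinse thoroughly and give every well 10 µM reserpine to deplete dopamine for the whole assay. Compare agonists against reserpine plus vehicle, and include 10 µM SKF81297 to confirm that the cells can still respond.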